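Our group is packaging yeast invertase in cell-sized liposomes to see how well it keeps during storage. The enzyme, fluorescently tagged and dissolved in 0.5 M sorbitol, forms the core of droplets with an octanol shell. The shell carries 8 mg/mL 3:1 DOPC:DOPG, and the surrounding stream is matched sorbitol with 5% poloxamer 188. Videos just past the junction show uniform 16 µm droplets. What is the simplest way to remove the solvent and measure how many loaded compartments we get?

Most people would spin the emulsion hard and take the floating oil as proof of success. However, hard spins fragment liposomes, and a destroyed compartment releases oil too. Your larger risk comes earlier: in the absence of glycerol, 5% poloxamer can split membranes open while the solvent peels away. Experience ranges from nearly total failure in some labs to dependable preparations in others, and the cause of that spread is unknown.

Start by adding a membrane label in a second color and collecting a small sample. Count closed outlines that hold tagged enzyme in a known volume. If they are abundant, leave the surfactant alone. If they are rare and the enzyme signal is spread among bare oil drops, try 1 mg/mL poloxamer (0.1% w/v) in the outer stream and 0.2 mg/mL in the core. Settle survival before tuning anything else.

If loaded compartments survive but keep an oil pocket, work through the following changes. They derive from one setup and a few lipids, so check each with your enzyme and sorbitol present.

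1. Raise the lipid to 25 mg/mL and make it more negative, at 2:1 DOPG:DOPC. Your current mixture is low on both counts.

2. Use a channel roughly 13 µm deep, so that droplet diameter is about 1.2 times the depth.

3. Hold the mean speed near 1 mm/s. For a width of 400 µm, all streams together should total about 19 µL/h.

4. Give the droplets around 30 seconds, or 3 cm of travel.

5. Remove remaining pockets with just one minute at 2,000 × g, accepting about twice the variation in diameter.

Keep the solutions salt-free at first, since around 100 mM salt can stall these lipids even after spinning. Finally, verify single bilayers in a calcein-loaded batch by comparing release with and without α-hemolysin. Report your yield as intact, enzyme-filled, pocket-free liposomes per microliter.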